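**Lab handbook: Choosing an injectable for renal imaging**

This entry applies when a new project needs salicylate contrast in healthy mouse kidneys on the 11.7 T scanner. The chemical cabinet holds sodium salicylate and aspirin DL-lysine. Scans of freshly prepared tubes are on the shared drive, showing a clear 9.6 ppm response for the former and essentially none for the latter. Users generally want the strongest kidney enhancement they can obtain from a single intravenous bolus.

Choosing from the tube scans would discard the likely winner. Aspirin becomes salicylate within minutes in vivo and can enhance kidneys faster and about three times as strongly, apparently through better delivery.

1. **Pilot both compounds in mice at equal molar doses.** Tubes reproduce neither metabolism nor distribution, and the expected advantage rests on little evidence.
2. Dissolve each at 300 mM in sterile water just before use, since aspirin hydrolyzes on standing. Confirm tolerability, because 100 µL delivers roughly 240 mg/kg of aspirin.
3. Acquire a B0 map, unsaturated M0 images and ±9.6 ppm baselines to establish field errors and background. Use 3 seconds of 6 µT saturation, repeated every 10 seconds.
4. Inject 100 µL intravenously and alternate offsets for 60–70 minutes. Both agents peak at 30–40 minutes, so stopping early conceals their difference.
5. Calculate ST = 1 − Mz/M0 from the +9.6 ppm signal, Mz, and subtract mean baseline ST to isolate enhancement.
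6. Apply a moving average of about 20 images to suppress motion, shortening it if the rise blurs. Check that muscle stays near baseline to help exclude drift.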